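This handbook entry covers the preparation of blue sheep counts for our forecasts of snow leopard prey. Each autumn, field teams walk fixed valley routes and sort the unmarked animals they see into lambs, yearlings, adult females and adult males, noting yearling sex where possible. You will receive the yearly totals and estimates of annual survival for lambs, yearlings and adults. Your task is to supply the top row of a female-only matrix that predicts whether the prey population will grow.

The combined count of adult females and yearlings stays the same however many yearlings are mistaken for adult females. The separate counts do not, and young animals of both sexes can be mislabeled at rates that vary from trip to trip. Build recruitment on the combined count.

1. Inspect the yearling totals. On comparably covered routes, expect female yearlings to equal roughly half of last autumn's lambs times their survival. Recurring gaps suggest mislabeling, although they cannot prove it. An even sex ratio offers little reassurance, because both sexes are affected.

2. Divide each year's lambs by the sum of adult females and all male, female and unsexed yearlings. Call this R. Dividing by recorded adult females alone would mix changes in observer judgment with changes in recruitment.

3. Set female lambs to 0.5 × R × (A + 2Y), using modeled adult females A and yearling females Y from the same autumn as the lambs. Never skip this step, because R is deliberately diluted and must be multiplied by everything in its denominator. The 0.5 selects daughters, and the 2 adds the yearling males absent from the model. Yearlings belong here even though they are not mothers.

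4. Enter the top row as [R × SL, 0.5 × R × SY, 0.5 × R × SA], where SL, SY and SA are lamb, yearling and adult survival and R is next autumn's value. The 2 cancels the 0.5 in the lamb column, since its survivors are next autumn's yearlings.

5. Run a practice herd to catch accounting errors. With 90 adult females, 15 yearlings of each sex and 48 lambs, R is 0.40 and you should obtain 24 daughters. An answer of 18 means that you left out yearlings, and 21 means that you counted them once.

6. Record the assumptions, because pooling cannot fix undetected lambs and doubling presumes equal encounters with both yearling sexes. If independent evidence contradicts the latter, use one plus yearling males per yearling female in place of 2.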